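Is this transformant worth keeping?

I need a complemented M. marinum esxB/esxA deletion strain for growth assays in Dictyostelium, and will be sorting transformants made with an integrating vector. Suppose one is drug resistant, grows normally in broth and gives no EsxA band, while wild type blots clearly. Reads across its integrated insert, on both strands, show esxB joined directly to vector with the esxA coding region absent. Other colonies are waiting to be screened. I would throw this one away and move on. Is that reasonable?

Transformants like this arise because the antibiotic selects for the resistance marker, whatever has become of the insert. A plasmid that was assembled incorrectly, or that lost a piece along the way, can still integrate and give a healthy colony. Normal broth growth is no reassurance, since the bacteria do not need EsxA for that.

There is a case in which discarding a clone over an empty lane is a mistake. A complement with an intact integrated esxB/esxA copy can grow about like wild type in Dictyostelium although EsxA is undetectable in broth. Such a clone deserves an infection before anyone judges it.

Your reads put this one outside that case. The parent has no esxA, and the insert supplies none, so the strain cannot make the protein in a flask or in a host. You do not need to know how the gene went missing. Carry on as you intended:

1. Match the reads to the clone's label and record the missing gene as the reason for rejection.
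2. Check the sequence of the plasmid stock. If it has the same fault, the other colonies probably do too, and you will need a correct plasmid.
3. Screen the remaining colonies for the deletion background, a complete insert and normal broth growth.
4. Blot lysates and culture filtrates of the correct clones for EsxA and EsxB, beside wild type and the deletion parent. Retain those clones whatever their band strength, and record expression as a separate result.
5. Infect amoebae with them and both reference strains at similar starting loads. Choose one that outgrows the parent and approaches wild type in independent experiments.

A longer exposure or an infection could not make the transformant you describe into a complement for both genes. Discard it.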